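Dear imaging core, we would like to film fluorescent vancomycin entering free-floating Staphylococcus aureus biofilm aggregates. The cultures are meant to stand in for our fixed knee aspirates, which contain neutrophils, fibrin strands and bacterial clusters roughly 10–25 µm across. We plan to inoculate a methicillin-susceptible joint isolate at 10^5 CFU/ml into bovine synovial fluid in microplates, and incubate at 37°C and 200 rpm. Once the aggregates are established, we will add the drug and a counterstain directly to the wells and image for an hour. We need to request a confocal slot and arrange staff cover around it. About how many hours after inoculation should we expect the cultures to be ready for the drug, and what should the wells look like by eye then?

At 10^5 CFU/ml, the inoculated cells start roughly 200 µm apart. Staphylococcus aureus can bind synovial proteins and clump quickly in a dense suspension, but here encounters should initially be rare. Early clusters will probably grow mainly because daughter cells stay together.

A loosely packed cluster 10–25 µm across holds roughly a few hundred to a few thousand cells. Assuming an hour of lag and doubling every forty to sixty minutes, each founder yields around thirty to two hundred cells by six hours. With shaking bringing those small groups together, that should begin to reach the desired range, though results differ between labs on how large aggregates grow in that time.

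Some cells could attach to the plastic or settle, but protein coating and agitation should leave plenty suspended. Bovine fluid may contain less fibrinogen than an infected effusion, which could loosen or delay the clusters, though I doubt it would prevent them.

The more consequential route is continued merging. The wells have no neutrophils to restrain growth, and orbital shaking can sweep sticky clusters toward the center. An overnight culture could therefore gather much of its biomass into visible flocs or a single mass approaching millimeter scale. That would look convincingly established, yet present vancomycin with a far longer diffusion path than the aspirate clusters do.

Clusters of the intended size are too small to distinguish by eye, and the total population at that stage should add little turbidity. They may sink once the plate is on the microscope, which should help imaging, and further merging should slow when shaking stops.

I would book drug addition for about six hours after inoculation, with the confocal and staff covered from hours five to eight. The wells should look like uninoculated fluid or be faintly hazy, with no visible clump. The one check is a quick transmitted-light measurement of cluster size at hour five, to fine-tune the dosing time. I am fairly confident about the appearance and the same-day timing, but the six-hour estimate could be off by about two hours.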